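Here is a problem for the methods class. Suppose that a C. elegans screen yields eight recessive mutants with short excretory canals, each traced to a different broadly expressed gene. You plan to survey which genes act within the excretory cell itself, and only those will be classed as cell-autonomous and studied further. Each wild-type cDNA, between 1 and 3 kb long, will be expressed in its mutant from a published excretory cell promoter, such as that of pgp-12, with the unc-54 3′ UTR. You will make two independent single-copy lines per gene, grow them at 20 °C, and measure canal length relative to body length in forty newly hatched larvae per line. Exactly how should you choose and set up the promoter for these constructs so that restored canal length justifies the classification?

Rescue shows that a gene acts in the excretory cell only if the construct supplies it nowhere else that matters. Since we score hatchlings, we need specificity in the embryo, and a published pattern drawn from older animals wouldn't establish that.

Could something simpler fool us? Single copies avoid array mosaicism and gross overexpression, normalizing to body length handles general growth, and forty larvae should reveal substantial rescue. A promoter that starts too late would make us miss genes, but wouldn't produce false rescue.

Leakage could. These genes are broadly expressed, and a trace of product in the hypodermis, along which the canals grow, might suffice. It could come from the promoter, neighboring enhancers, or sequences in the cDNA or unc-54 region. Two lines could share the same leak, and a fluorescent reporter might miss it. A promoterless control would expose background expression, but not stray activity from the promoter itself. A second, unrelated promoter addresses that, because the two are unlikely to stray into the same tissue, provided that they don't share the other sources of leakage.

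So let's keep two single-copy lines per gene, but make them different. One uses pgp-12 as planned, and the other uses an unrelated excretory cell promoter with a different 3′ UTR, such as that of tbb-2, at a different insertion site. This costs extra cloning but no extra lines. We also follow each cDNA with an SL2-linked nuclear fluorophore and examine embryos from the first pair before building the rest, requiring that both promoters are active by canal outgrowth and visibly overlap only in the excretory cell.

We class a gene as cell-autonomous when both constructs rescue, leaving the others unresolved. I expect most pairs to agree, and I'd be fairly confident, though not certain, that double rescue means expression in that cell is sufficient.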